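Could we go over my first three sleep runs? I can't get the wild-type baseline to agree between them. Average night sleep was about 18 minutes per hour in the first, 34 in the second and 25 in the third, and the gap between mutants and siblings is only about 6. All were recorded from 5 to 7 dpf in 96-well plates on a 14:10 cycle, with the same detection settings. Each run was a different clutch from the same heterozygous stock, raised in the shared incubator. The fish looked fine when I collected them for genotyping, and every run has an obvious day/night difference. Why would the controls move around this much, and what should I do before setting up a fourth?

Most likely this is clutch-to-clutch variation, which can be large for larval sleep. Healthy fish and clear rhythms are reassuring, and a 6 minute effect can still be real if it appears within each clutch. Your range is wide enough to check these, in order:

1. Clutches differ in genetic background and development. Use siblings as controls, and record the parents and fertilisation time.
2. Rearing may have varied in the shared incubator. Log its light and temperature, use a lightproof box with its own timed light if necessary, and keep about 50 larvae per dish.
3. Recording conditions can drift despite identical settings. Check water temperature, fill level, focus and stray light. Compare some video with the traces, because noise breaks up sleep bouts and missed movements inflate them.

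Before a fourth run, plot mutants against siblings for each run, using the same night and excluding the first as acclimation. Then fit genotype with run as a blocking factor. If the gap is similar in direction and size all three times, carry on, since the baselines needn't match. If it reverses, treat the phenotype as unconfirmed and add clutches.

Next time, put two clutches on one plate, intermixed and with their identities recorded. If their wild types differ under identical recording conditions, the variation comes from the fish or their rearing.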